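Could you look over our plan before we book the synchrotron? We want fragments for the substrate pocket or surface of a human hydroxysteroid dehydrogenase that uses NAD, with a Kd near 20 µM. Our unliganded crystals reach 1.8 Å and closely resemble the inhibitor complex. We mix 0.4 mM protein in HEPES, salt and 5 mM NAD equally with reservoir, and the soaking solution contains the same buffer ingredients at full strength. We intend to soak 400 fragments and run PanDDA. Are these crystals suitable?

The 5 mM NAD in your buffer means that your unliganded crystals are already the holo form, so go ahead with them.

Dehydrogenase screens can run into trouble when the cofactor is absent. Its binding loops may then differ from crystal to crystal, and PanDDA reports those differences as events even at excellent resolution. Your drops, however, start with about 2.3 mM free NAD. Estimated occupancy is L/(L + Kd), or 2.3/(2.3 + 0.02), which is about 99%. Your soaking solution keeps the site supplied too, so you have no reason to develop another crystal form.

Follow the ordinary workflow. Keep the inhibitor and substrate out, leaving their pocket open. Check diffraction and density after a mock soak at your intended DMSO concentration and duration. Collect about 40 solvent-only datasets alongside the first fragments, build a complete ground-state model, and continue through the library once that routine pilot looks sound.

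Judge each hit by how well the fragment explains its event map, then assay the promising ones, because binding alone does not show inhibition.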